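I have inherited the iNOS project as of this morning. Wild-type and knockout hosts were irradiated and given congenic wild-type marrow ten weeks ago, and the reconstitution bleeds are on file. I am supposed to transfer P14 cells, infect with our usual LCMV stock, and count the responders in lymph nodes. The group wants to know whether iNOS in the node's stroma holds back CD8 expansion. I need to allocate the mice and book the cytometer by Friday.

What will a P14 count tell me? It combines entry, division, death and exit. Inflamed nodes normally swell by trapping passing lymphocytes, precursors included. Irradiated iNOS-deficient hosts can lose that ability although intact knockouts keep it. I could therefore remove a brake on division and still recover fewer cells. The evidence comes from few animals, and impaired vasodilation is only a proposed cause, so I must check this here.

1. I will add unirradiated mice of both genotypes. If possible, I will also give both hosts knockout marrow, since knockout-into-knockout animals test whether the phenotype survives transplantation.
2. I must leave some mice uninfected in every group. This is Friday's crucial decision, because each group needs its own baseline.
3. I will pilot a harvest around day 4, before effectors leave, and sample blood and spleen in a later cohort.
4. From the same set of nodes in every mouse, I will record total cells, bystander lymphocytes, and P14 number and frequency.
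5. Before looking at P14 results, I will divide infected by uninfected geometric mean cellularity for each group, then repeat with bystanders alone. I will fit log count against group, infection and their interaction, and examine the interaction's confidence intervals. A ratio near one while controls swell means trapping failed.
6. Only with comparable trapping will I read P14 numbers as expansion. An increase in knockout hosts matching intact knockouts would support suppression by radioresistant cells, which include some leukocytes. I need that match because chimeras can swell normally and still behave differently.

If trapping fails, I will report the stromal contribution as unresolved. Equal counts could conceal opposing effects, and frequencies cannot repair unequal priming. I would then propose conditional deletion without irradiation, or stromal coculture with fixed numbers of T cells and dendritic cells, remembering that coculture may exaggerate suppression.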